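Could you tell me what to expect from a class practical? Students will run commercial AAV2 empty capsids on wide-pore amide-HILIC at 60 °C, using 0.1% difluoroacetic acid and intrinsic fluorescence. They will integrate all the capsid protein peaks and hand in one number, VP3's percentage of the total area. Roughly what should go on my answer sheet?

With related proteins identified only by their place in a trace, close neighbours can be credited with each other's signal. That will happen here: at 60 °C, part of VP1 is counted as VP2, sometimes reversing their ranking. Anyone wanting that ratio should work near 25 °C.

Your students, however, will add both areas into the denominator. Moving signal between them leaves the sum unchanged, and VP3, which elutes ahead of both, barely changes its share with temperature.

Expect VP3 to make up roughly three quarters to four fifths of the area, depending on the lot, and run the practical at 60 °C as planned.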